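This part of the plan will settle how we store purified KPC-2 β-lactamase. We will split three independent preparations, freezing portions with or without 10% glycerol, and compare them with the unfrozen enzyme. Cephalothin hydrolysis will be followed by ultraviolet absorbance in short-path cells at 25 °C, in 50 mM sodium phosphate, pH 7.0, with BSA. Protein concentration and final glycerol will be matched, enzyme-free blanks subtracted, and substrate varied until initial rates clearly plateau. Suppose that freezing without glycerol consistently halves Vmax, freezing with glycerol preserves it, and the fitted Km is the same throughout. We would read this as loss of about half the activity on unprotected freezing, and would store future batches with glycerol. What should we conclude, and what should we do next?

A halved Vmax with an unchanged Km is what you would expect if about half the enzyme stopped working and the remainder behaved normally. The question is whether anything in the assay could produce that pattern without real damage from freezing.

Glycerol could affect turnover through viscosity or a direct interaction with the enzyme, but its final concentration is matched, so that cannot explain the difference. Unequal enzyme input is addressed by matching protein, and BSA limits adsorption after dilution. One poor preparation is not a plausible explanation either, because the effect repeats across three, each compared with its own unfrozen material.

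The optical measurement could mislead if concentrated cephalothin pushed the absorbance beyond the linear range and created a false plateau. Short-path cells guard against that, and the same substrate range gives twice the rate with the other samples, so a shared instrument ceiling is a poor explanation. Blanks account for spontaneous hydrolysis, while initial rates minimise the effects of substrate depletion and product accumulation.

I also considered the buffer, since sodium phosphate is known to acidify on freezing. You specify it for the assay, where all samples experience the same conditions. If it is also your storage buffer, acidification might be how the damage occurs, but that would leave both the loss and the protection by glycerol real.

There is a limit to the mechanistic reading. Vmax is the product of active enzyme concentration and turnover number, so these data cannot separate half the molecules being inactive from all of them working at half speed. An active-site titration could distinguish those cases, but either outcome would lead to the same storage choice, and your wording claims only a loss of activity.

You can conclude with good confidence that unprotected freezing costs about half the cephalothin-hydrolysing activity under your conditions, and that 10% glycerol prevents this. Freeze future batches with glycerol as you tested, and move on with the project.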